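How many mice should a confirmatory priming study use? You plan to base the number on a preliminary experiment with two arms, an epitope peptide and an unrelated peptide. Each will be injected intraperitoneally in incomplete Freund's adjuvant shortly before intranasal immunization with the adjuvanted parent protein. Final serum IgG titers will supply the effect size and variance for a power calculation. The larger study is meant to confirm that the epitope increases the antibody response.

Check the baseline before calculating power. The gap between these arms may include a loss caused by the control. At least one unrelated peptide lowers final titers about threefold, enough to give an ineffective epitope a convincing effect size. A study sized on that gap could be too small for the true gain, or pursue a gain that does not exist.

1. Add an adjuvant-only arm to the preliminary experiment. Also add a buffer-only arm to isolate the adjuvant's effect.

2. Give every arm the same protein immunizations through to the final bleed. An early sample cannot show that the control is inert.

3. Fit an ANOVA to the final log titers and obtain intervals for each peptide's difference from adjuvant alone.

4. If the control is lower, record suppression and take the epitope's effect size from its comparison with adjuvant alone. If they match within a narrow interval, the control is adequate for this measurement and schedule.

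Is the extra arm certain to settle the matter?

No. It separates a lowered control from a raised test group whatever the cause, but a small experiment can leave the interval inconclusive, and then you need more animals. You may also find no suppression. It is established for only one control peptide, viral glycoprotein and regimen in female BALB/c mice, which is why dividing your fold change by three is no solution.

5. Measure endpoint antibodies against both peptides. Keep these out of the power calculation, since anti-peptide antibodies can develop with no change in the whole-protein titer.

6. Calculate the sample size from the log-titer variance and a worthwhile gain over adjuvant alone that is consistent with your interval.

If you have only two-arm data, report the difference without calling it an increase, and repeat with a peptide-free arm before fixing the numbers. Keep that arm in the confirmatory study, and define success as exceeding both it and the control peptide.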